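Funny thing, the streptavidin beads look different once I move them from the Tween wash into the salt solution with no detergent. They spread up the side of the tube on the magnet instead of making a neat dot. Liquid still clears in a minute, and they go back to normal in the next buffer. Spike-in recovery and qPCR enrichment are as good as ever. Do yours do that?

Yes, that's normal for streptavidin beads in detergent-free salt solution. Tween keeps them from clinging to the plastic, so without it they spread along the wall instead of sliding into a dot. With the liquid clearing and your recovery and enrichment unchanged, there's nothing to fix. Just pipette from the opposite side so you don't catch the film, and add the next buffer promptly, running it over the beads, since a thin layer dries faster than a pellet.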